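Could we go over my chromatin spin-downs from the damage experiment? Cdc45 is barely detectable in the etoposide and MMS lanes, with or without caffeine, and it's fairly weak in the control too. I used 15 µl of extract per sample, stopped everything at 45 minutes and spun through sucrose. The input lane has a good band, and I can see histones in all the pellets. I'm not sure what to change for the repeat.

I'd get the control signal up first, with a time course and more chromatin per lane. Cdc45 occupies only a small fraction of licensed origins and leaves as forks terminate, so 45 minutes may miss the peak. Your input shows that the antibody works, but histones are abundant enough to look fine even with poor recovery.

Sample untreated extract at 30, 45, 60 and 90 minutes, using 25 to 30 µl at about 3,000 sperm per µl, and load the whole pellet. Check for round nuclei by 30 to 40 minutes, since slow assembly delays loading. Include a no-sperm background control and a 60 minute sample with 50 µg/ml aphidicolin plus 5 mM caffeine, which should give a very strong band.

If only that sample is strong, the isolation works and you need more material. If it is also weak despite good nuclei, suspect losses during isolation. Work quickly on ice, with about 50 mM KCl and 0.1 to 0.2% Triton, and use a swinging bucket rotor. If the nuclei are poor, change extract batch.

Then repeat the drugs, sampling at the control peak, with fresh caffeine and a phospho-Chk1 blot of whole nuclei to confirm that it worked. Add etoposide about 30 minutes after the sperm, since earlier addition can stunt nuclei and lower Cdc7 binding independently of the checkpoint. This varies between labs, so compare nuclear size with both timings. Both drugs can reduce Cdc45 loading, but you're currently too near the detection limit to judge rescue.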